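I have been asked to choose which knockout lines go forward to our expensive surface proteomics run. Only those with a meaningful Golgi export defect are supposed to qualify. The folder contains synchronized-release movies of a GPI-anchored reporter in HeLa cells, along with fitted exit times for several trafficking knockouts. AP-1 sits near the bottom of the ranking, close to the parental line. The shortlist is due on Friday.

These exit times come from fluorescence leaving the Golgi in any carrier whatsoever. Without AP-1, microtubule-dependent tubules can remove cargo, apparently unsorted, so my ranking could discard a real sorting factor. Before shortlisting, I will repeat the parental and knockout measurements with and without 10 µM nocodazole, started four hours before release and maintained. If τ(knockout)/τ(parental) rises in nocodazole, that suggests a bypass, and the line stays. I will also check untreated cells for tubules shared by normally separate cargoes. Whether other candidates are masked likewise needs testing individually.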